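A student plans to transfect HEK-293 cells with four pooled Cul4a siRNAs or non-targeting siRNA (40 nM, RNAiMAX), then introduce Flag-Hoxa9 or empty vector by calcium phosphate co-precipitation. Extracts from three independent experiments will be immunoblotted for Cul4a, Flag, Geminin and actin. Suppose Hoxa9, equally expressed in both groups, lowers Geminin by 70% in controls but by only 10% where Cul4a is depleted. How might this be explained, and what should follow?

The likeliest explanation is that Hoxa9 needs Cul4a for most of its effect on Geminin, probably because it directs a Roc1–Ddb1–Cul4a ligase to ubiquitinate Geminin for proteasomal degradation. The next steps are to rescue the knockdown and measure Geminin turnover.

Cul4a is the ligase's scaffold, so depleting it should protect Geminin, as the change from a 70% to a 10% loss suggests. Residual Cul4a, Cul4b or blot variation could explain the remainder. Off-target silencing is possible, but an unintended target would have to almost abolish this particular response while leaving Hoxa9 expression intact. Pooling also reduces each siRNA to about 10 nM, diluting its individual off-target effects. Loss of Cul4a is therefore much the simpler reading, and restoring the response with siRNA-resistant Cul4a would confirm it.

A cycloheximide chase should then show that Hoxa9 shortens Geminin's half-life only when Cul4a is present, and MG132 should prevent the loss. Co-immunoprecipitation and ubiquitination assays with purified components would establish whether the Hoxa9–Cul4a complex acts on Geminin directly.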